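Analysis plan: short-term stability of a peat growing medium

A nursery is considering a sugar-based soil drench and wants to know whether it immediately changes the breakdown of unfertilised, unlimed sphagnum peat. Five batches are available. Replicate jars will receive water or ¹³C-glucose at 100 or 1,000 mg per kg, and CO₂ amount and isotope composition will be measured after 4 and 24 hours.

Sugar can lower peat respiration while microbes degrade more peat for nitrogen, so we will pair the gas measurements with ¹⁵N pool dilution. Uptake makes net ammonium change uninformative.

Three extra sets of equally moist jars will receive each treatment plus well-mixed 99 atom% ¹⁵NH₄Cl at 3 mg N per kg. At 0, 4 and 24 hours, we will extract 10 g in 50 mL of 1 M KCl for an hour, filter, and trap ammonium on acid by three-day MgO diffusion.

From ammonium-N concentration M and ¹⁵N atom% excess E, gross mineralisation over time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) for constant M. From atom% ¹³C values A, peat CO₂ equals total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Each flux will be compared with its control. Agreement will support a directional conclusion, without proving it. Falling respiration with rising mineralisation will be described as decoupling, with no claim that sugar preserves peat.

Because supporting evidence is sparse and comes from forest soil, a high-dose pilot will check that ammonium stays measurable and rates stay steady.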